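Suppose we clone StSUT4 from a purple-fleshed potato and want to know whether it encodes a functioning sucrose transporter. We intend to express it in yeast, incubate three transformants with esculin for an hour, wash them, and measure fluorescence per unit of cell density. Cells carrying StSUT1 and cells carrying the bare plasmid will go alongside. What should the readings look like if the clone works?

Write fluorescence per OD600 as F = B(S) + kv, where B is background at esculin concentration S, k is a scale factor, and v = Vmax × S/(Km + S). Subtracting empty vector at the same S leaves kv.

Now assume that StSUT4 has a high Km for esculin. This is the likely, though unproven, reason why it can read as background at the usual 1 mM and clearly positive at 8 mM. The ratio of the two rates is 8(Km + 1)/(Km + 8), with Km in mM, which approaches eight when Km is large. A high-affinity carrier already runs well at 1 mM, so a bright StSUT1 cannot validate a blank StSUT4.

Start, therefore, at 8 mM, using pH 5, which favours SUT4 uptake over pH 3. Sucrose competes for the carrier, so 20 mM should remove about half the signal, against about a tenth for sorbitol.

The algebra gives no optimum, and outcomes vary between labs. Run all three strains once at both concentrations, with and without each competitor, and adopt the lowest concentration showing sucrose-sensitive uptake above vector.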